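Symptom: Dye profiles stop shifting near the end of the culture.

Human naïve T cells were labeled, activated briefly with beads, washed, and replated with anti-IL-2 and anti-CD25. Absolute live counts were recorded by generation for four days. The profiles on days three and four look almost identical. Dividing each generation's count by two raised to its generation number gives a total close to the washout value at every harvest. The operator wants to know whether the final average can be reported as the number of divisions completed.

Report the plateau, using the maximum of Σ(i × C_i)/ΣC_i, where C_i is the live count in generation i divided by 2^i. Late means become unreliable when IL-2 blockade kills much of the starting population, as it often does with these cells. Such cultures need about 30 U/mL IL-2 added with both antibodies to maintain survival without extending division. Here, the corrected total remains near baseline, so the founding families are still represented. The unchanged profiles show that division has finished, and no supplemented repeat is needed.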